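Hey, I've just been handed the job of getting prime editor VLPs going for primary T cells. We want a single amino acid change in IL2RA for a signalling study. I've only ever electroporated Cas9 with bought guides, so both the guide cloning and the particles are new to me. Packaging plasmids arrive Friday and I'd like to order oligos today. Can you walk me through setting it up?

Before ordering, check which packaging system is coming. The v3 PE-eVLPs use an MS2 aptamer in the guide and v3b uses com, so your scaffold must match.

- Today, design six to eight epegRNAs with PRIDICT or DeepPrime. Start with a nearby nick, 10 to 15 base primer binding sites and about 10 bases of homology beyond the edit. Add a silent PAM change if possible, and avoid four consecutive Ts or extensions starting with C.
- Keep spacers at 20 bases, and check that neither the software nor the overhang adds a 5′ G for U6. That extra base can reduce VLP editing at some targets, probably by weakening guide loading. For non-G starts, use the native 20-mer, and ideally compare it in particles with a version whose first base is replaced by G.
- Order spacer, scaffold and extension oligos with overhangs matching a U6 tevopreQ1 backbone, plus genotyping primers and a published control guide. Phosphorylate the scaffold, assemble by Golden Gate and sequence.
- Screen by transfection with PEmax in HEK293T, then package the best two.
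- Transfect producers at 70 to 80% confluence with about 10 µg total DNA per T75, at the depositor's ratios. Harvest at 48 hours, filter at 0.45 µm and concentrate 100-fold, following your biosafety approval.
- Activate T cells with CD3/CD28 for 24 to 48 hours. Spinoculate 100,000 with 2, 10 or 25 µL on RetroNectin, and sequence five days later. If VSV-G alone works poorly, add BaEV envelope.

Activation raises CD25, the IL2RA product, so rest cells without IL-2 before signalling assays and check surface levels against mock-treated cells.

If particles stall, electroporate PEmax mRNA with a synthetic pegRNA. For one edit, that may well be quicker.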